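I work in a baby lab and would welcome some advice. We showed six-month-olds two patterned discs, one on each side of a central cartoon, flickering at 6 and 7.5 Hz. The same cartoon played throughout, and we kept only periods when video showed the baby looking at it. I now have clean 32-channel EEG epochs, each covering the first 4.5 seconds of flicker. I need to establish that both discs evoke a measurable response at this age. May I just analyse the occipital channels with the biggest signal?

A lateral flickering stimulus usually drives its largest response over the opposite hemisphere, but attention can change that response elsewhere, even on the stimulus's own side. That is why comparisons of attended and ignored stimuli may need a cluster-based permutation test across the scalp. You have one viewing condition and are asking whether a response is present, so your strongest channels will serve well.

Drop the first 0.5 seconds, leaving 24 and 30 whole cycles. Detrend, Fourier transform, and compute |mean(F)|² from the complex coefficients F across epochs. For each baby and disc, pick the three strongest occipital channels in the average of all the other babies, so that the choice cannot favour that baby's noise.

Average power over those channels, then subtract the mean of three neighbouring frequency bins on each side. Test whether this difference exceeds zero across babies, correcting for two discs. Spontaneous infant rhythms overlap your frequencies, so also confirm that each spectral peak is narrow and sits exactly at its tag.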